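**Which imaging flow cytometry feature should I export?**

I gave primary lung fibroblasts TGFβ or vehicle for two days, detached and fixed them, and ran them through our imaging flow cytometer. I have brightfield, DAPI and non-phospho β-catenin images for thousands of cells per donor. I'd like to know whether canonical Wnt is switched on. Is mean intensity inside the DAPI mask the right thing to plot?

**Best answer**

A nucleus gets brighter whenever β-catenin builds up across the whole cell, even with no shift towards the nucleus. TGFβ can do this to fibroblasts while Wnt transcription stays uninduced. The non-phospho pool can build up too, so your antibody won't protect you.

Export two means per event, one from the DAPI mask and one from the cell mask with the nucleus removed. Subtract from each the corresponding value in secondary-only cells, then divide nuclear by cytoplasmic. A proportional increase cancels out. Summarise these ratios per donor, pair TGFβ with vehicle, and show both intensities alongside.

Run APC siRNA against non-targeting siRNA as well, to see whether your masks can resolve real activation in rounded cells. That should push up both nuclear signal and ratio. If TGFβ brightens both compartments but leaves the ratio level or lower, call it accumulation without nuclear enrichment.

Labs disagree about TGFβ's effect, and weak activation might escape this measurement, so test AXIN2 expression in sister cultures kept in the same serum.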